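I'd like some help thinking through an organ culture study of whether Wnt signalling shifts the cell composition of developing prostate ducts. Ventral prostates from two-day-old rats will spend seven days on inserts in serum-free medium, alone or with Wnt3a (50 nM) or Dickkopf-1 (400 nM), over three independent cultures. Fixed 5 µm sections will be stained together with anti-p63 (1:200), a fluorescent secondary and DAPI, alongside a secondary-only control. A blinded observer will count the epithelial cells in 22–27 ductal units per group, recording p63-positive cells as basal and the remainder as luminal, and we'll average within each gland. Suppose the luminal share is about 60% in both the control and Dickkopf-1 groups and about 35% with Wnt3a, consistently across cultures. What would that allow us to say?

You could say that added Wnt3a shifts the epithelium of these cultured ducts towards p63-positive basal cells, from about 40% to about 65%, with a corresponding fall in the luminal share. Dickkopf-1 at this dose produced no evident change in that balance.

A difference of 25 percentage points is large, and it recurs across independent cultures. Staining the sections together and counting blind make a technical difference between groups unlikely, the secondary-only control checks for background from the detection antibody, and averaging within glands avoids treating neighbouring ducts as independent samples.

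The point worth weighing is that luminal cells are defined by the absence of p63. That could mislead if another p63-negative population made up much of the epithelium, or if many basal nuclei were missed in some groups. Neuroendocrine cells are far too rare to account for a shift this size, however, and p63 gives a distinct nuclear signal that is readily scored against DAPI. To create the whole difference, you would have to miss nearly 40% of the basal cells in both the control and Dickkopf-1 glands while finding them all with Wnt3a. The classification is adequate for your question.

The result describes proportions, so it fits with expansion of basal or progenitor cells, reduced luminal differentiation, or loss of luminal cells, without choosing among them. The unchanged Dickkopf-1 group does not conflict with it, since adding a ligand and inhibiting the endogenous pathway need not have opposite effects. Nor does that group establish that endogenous Wnt is dispensable.

I would report the gland means by culture, include culture as a block in the analysis, and state that seven days of Wnt3a increased the basal fraction and reduced the luminal fraction of developing ventral prostate ducts.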